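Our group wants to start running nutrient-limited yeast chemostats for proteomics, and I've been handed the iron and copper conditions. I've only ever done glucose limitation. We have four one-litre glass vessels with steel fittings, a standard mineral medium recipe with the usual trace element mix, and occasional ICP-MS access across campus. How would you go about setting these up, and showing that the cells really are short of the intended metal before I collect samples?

I'd run two limited vessels and two replete controls, one metal at a time, at 30°C, pH 5 and a dilution rate of 0.1 per hour. Replace wetted steel with PEEK or PTFE where possible, acid-wash the glass, and use ultrapure water.

Make the trace mix without iron or copper and add them separately. Find limiting doses in serially passaged flasks, trying 0 to 2 µM iron or 0 to 0.2 µM copper. Background copper alone may suffice, requiring the chelator BCS.

After at least five volume changes, look for steady, reduced biomass with residual glucose. In a pilot, adding only the missing metal should raise biomass, which is your decisive test. Batch feeds, vessel blanks and washed pellets for ICP-MS. Include molybdenum, which either shortage can raise in budding yeast, but only as supporting evidence, since it may not respond at controlled pH. Measure ethanol too, since fermentation will confound comparisons with glucose-limited controls.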